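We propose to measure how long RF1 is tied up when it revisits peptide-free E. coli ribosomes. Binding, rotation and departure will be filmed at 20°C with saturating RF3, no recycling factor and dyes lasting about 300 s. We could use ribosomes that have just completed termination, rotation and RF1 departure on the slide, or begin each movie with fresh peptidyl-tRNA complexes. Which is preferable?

Bleaching is no concern, since these dyes will far outlast a visit of a few seconds. I did pause over the reuse of ribosomes, because anything that has run once may bypass a step on later runs. At 20°C, ribosomes terminating after a very short peptide spend about 30 s in an unexplained, RF3-independent activation before rotating. Rebound ribosomes skip it, so rebinding time plus peptide release understates that wait roughly tenfold.

That error, however, requires a repeat visit to be substituted for a first termination. Here repeat visits are themselves the subject, and activated ribosomes are exactly the right material. Fresh complexes would merely add an opening event to discard. Take the first option, time binding to rotation and rotation to departure, and report these as rebinding times, with no activation term.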